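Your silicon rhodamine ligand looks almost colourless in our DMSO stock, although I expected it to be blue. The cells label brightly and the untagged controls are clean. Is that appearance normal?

Yes, that's normal, and with bright labelling and clean controls you can carry on using it.

Silicon rhodamines switch between a colourless, closed form and a blue, fluorescent, open form. Dry DMSO strongly favours the closed form, so even a concentrated stock can look clear or only faintly tinted. Binding to the tag shifts the dye towards the open form, which is part of why your background is so low.

To keep it working well:

1. Store small aliquots in anhydrous DMSO at -20 °C, protected from light. Let each tube reach room temperature before opening so that it doesn't collect moisture.

2. Dilute into medium just before use and mix well, since the dye can aggregate or stick to plastic in water. Keep your current labelling conditions, ideally with final DMSO at or below about 0.1 to 0.5%.

3. If you ever need the concentration, dilute a little into ethanol with 0.1% trifluoroacetic acid to open the dye, and read the absorbance peak near 650 nm. Use the datasheet's extinction coefficient and its solvent if that differs, typically around 100,000 per molar per centimetre for standard SiR. A reading in DMSO or plain buffer will underestimate it.

Judge the stock by how it labels. If the signal ever falls at unchanged settings, compare it with a fresh aliquot on the same batch of cells.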